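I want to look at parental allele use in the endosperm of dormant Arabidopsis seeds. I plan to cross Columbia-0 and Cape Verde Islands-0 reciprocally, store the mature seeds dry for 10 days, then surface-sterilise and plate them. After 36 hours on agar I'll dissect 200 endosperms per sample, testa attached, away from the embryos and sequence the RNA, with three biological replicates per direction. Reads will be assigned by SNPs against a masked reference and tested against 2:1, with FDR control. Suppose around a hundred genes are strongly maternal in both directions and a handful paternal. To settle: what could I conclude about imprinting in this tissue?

The readout counts the parental origin of whatever RNA is in the dissected material. Without imprinting, endosperm transcripts should cluster around two maternal copies to one paternal. Accession-specific expression or mapping bias would favour the same accession in both crosses, so neither would give a consistent maternal excess.

The testa deserves thought because it is wholly maternal, and its RNA would mimic imprinting in both directions. To move a gene from 67% to 90% maternal, it would have to supply about 70% of that gene's reads. This readily happens in developing seeds, whose coat is alive. In mature Arabidopsis seeds, however, the coat cells have died and their contents have largely degraded, leaving the endosperm as the living layer in this preparation. Residual coat RNA is very unlikely to explain a hundred strongly maternal genes.

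Embryo fragments could also contribute, but their 1:1 ratio would pull reads towards one half. That could weaken maternal calls or make a gene significantly more paternal than 2:1, but it could not produce a strong maternal bias. Paternal candidates are convincing if their paternal share is well above half.

The result would support imprinted expression in the mature endosperm of these imbibed dormant seeds, predominantly maternal, with a few paternally expressed genes. The conclusion covers expressed genes with informative SNPs. It would not establish whether the transcripts were made during imbibition or stored from maturation, nor whether the imprinting is specific to dormancy or controls it.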